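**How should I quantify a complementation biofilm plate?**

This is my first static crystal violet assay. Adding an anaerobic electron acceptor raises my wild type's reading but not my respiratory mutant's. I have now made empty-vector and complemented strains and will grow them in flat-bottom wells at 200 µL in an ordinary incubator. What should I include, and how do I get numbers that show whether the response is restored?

Keep your plasmid-free pair on the plate, and give every strain both treatments. Most importantly, photograph and score the stained bottoms and waterline rings before adding solvent. The acceptor response may sit mainly on the bottom, and a vector alone can build enough ring to make responding and nonresponding strains read alike in a pooled extract.

If rings are dominant or vary by strain, try this:

1. Place 50 µL of 30% acetic acid on the bottom, avoiding the walls. Cover for 15 minutes without shaking.
2. Move all of it into 50 µL of solvent in a new plate.
3. Extract the walls with 250 µL for 15 minutes and transfer 100 µL.
4. Read at 590 nm and subtract identically processed blanks. Multiply bottom values by 2 × 50 and ring values by 250 to account for dilution and volume.
5. Compare responses between strains, with the bottom chosen beforehand as the primary outcome.

The two-stage extraction is untested, so pilot it. It should strip the bottom, initially spare the ring and recover as much dye as whole-well extraction of parallel wells. Use bottom imaging if it fails.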